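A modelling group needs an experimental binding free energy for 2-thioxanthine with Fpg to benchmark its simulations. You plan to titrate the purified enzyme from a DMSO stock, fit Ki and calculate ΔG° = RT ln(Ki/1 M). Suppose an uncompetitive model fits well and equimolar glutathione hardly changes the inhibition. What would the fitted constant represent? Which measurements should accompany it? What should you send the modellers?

Inhibition of Fpg by such stocks comes from a disulfide that forms in DMSO, oxidises the zinc finger and expels its zinc. All three answers follow from this.

**1. What would the fitted constant represent?**

It would summarise irreversible damage under your particular conditions, including incubation time and the stock's disulfide content. The free-energy formula requires a binding equilibrium, which a good uncompetitive fit does not prove. Glutathione supplies no proof either, because at 10 mM compound an equal amount of thiol slows zinc loss by no more than about twofold. The pure thione, which the modellers would simulate, does not inhibit Fpg at 400 µM.

**2. Which measurements should accompany it?**

Give priority to identifying the active species. Search the stock for disulfide by LC-MS and assay freshly prepared, DMSO-free reduced compound. Measure activity at 0.2 mM stock compound with and without 1 mM TCEP, introduced before Fpg, and include solvent and TCEP-only controls. This excess of reductant largely prevents inhibition.

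TCEP can protect even enzymes lacking cysteine, so examine the finger directly. Make up 200 µl of 5 µM Fpg and 100 µM PAR, a zinc indicator, in 25 mM HEPES/KOH pH 7.5, 70 mM KCl, 5% glycerol and 8% DMSO. Start triplicate reactions at room temperature with 10 mM compound or solvent and monitor 500 nm. Convert to zinc per enzyme using zinc sulfate standards, then fit A(1 − exp(−kt)). Compare k with that obtained in 10 mM glutathione, running glutathione-only controls as well. These high-dose curves measure zinc loss without identifying its cause, so also measure the protein's mass before and after treatment.

**3. What should you send the modellers?**

Expect disulfide in the stock, protection by TCEP, zinc release and no inhibition by fresh thione. Send those findings in place of a free energy, and ask the group to remove this enzyme-compound pair from its binding benchmark.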